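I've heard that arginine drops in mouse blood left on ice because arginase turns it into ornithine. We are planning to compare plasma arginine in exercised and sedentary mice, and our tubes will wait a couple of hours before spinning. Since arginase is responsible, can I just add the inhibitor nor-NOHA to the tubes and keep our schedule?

Adding an inhibitor is the natural shortcut, but it relies on an unproven explanation. Some held samples do show very low arginine and high ornithine, yet arginase is only the probable cause.

Instead, spin EDTA blood immediately, quick-freeze the plasma and store it at −80°C.

If waiting is unavoidable, split draws from several mice per group. Process one half immediately, and hold the other on ice with inhibitor for your longest delay. Freeze each after spinning and assay them together. Adopt the shortcut only if every pair's discrepancy is small beside the expected exercise effect.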